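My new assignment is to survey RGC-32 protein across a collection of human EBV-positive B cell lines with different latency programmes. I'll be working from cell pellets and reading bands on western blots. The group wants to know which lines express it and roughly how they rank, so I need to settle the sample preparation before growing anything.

Normally I'd lyse straight into 4% SDS sample buffer, but that can leave RGC-32 invisible in these cells, and I'd be listing low expressers as negatives. With 300 mM NaCl added, latency I lines that otherwise look blank give a faint band, and latency III lines give a heavier one. Since salt changes the signal, mixing buffers across the collection would also spoil my ranking. I'll therefore include 300 mM NaCl from the first harvest and use the same recipe for every line.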